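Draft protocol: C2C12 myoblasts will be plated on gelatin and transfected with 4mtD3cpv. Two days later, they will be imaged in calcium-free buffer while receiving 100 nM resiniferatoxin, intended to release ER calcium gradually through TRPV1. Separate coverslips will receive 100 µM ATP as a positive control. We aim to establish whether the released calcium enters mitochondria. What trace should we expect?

Comments: The control delivers a burst, whereas the test delivers a trickle. Bursts outrun clearance, but trickles can be cleared almost as they arrive, so an instrument can pass its control and still be too insensitive for the test.

You may therefore see a good ATP peak, nothing with resiniferatoxin, and wrongly infer that mitochondria receive none of the leak. In H9c2 cells, 4mtD3cpv behaves just this way while mito-R-GECO1 reveals a rise, probably because it responds more strongly just above resting calcium. For C2C12 this is only a suspicion, which these changes should test.

1. Make mito-R-GECO1 the primary sensor, keeping 4mtD3cpv on sister coverslips.
2. Confirm release with an ER sensor, titrating resiniferatoxin up to 10 µM, the dose that works in H9c2.
3. Image every 5 seconds from baseline through the first several minutes. By half an hour, H9c2 matrix calcium has fallen instead.
4. Run vehicle and matrix pH controls. If the FRET sensor is missing real uptake, mito-R-GECO1 should brighten beyond vehicle without an alkalinization to explain it.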